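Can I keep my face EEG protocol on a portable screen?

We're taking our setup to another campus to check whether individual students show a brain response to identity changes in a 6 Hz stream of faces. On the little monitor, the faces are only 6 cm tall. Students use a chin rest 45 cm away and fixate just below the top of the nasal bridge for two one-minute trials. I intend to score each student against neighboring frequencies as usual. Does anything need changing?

Run it as planned. From your chin rest, a 6 cm face spans about 7.6°, which is past the roughly 6.7° at which individual detection levels out.

Small displays cause trouble when the angle drops to something like 3°, as yours would at about 115 cm. The identity response then becomes so faint that, given two minutes per position, only one adult in seven or so would be significant across five fixation positions. You couldn't even count on gaze becoming irrelevant in return. Your close viewing distance avoids that loss.

Go ahead with normal scoring. Use the group spectrum to choose identity-change harmonics other than multiples of 6 Hz, add up the segments around them, and pool the occipitotemporal electrodes. Compute z against some 20 nearby bins, ignoring the two adjacent and two most extreme, and use 1.64 as the cutoff.

Your fixation point, just below the nasion, is a sound compromise, though not an established optimum. Around 15% of students may still miss, so try another position before drawing conclusions about them.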